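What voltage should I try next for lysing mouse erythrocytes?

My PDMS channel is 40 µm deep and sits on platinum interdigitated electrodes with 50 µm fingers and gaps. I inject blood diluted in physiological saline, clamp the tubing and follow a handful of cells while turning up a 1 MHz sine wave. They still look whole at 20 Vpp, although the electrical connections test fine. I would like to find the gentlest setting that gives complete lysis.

Unclamp the tubing and try that voltage again. Negative dielectrophoresis parks motionless cells in the weak field above each finger's middle, whereas flow sweeps them through the damaging edge fields.

Run steadily at 1–2 mm/s and film both channel ends. Allow several transit times, each equal to length divided by speed. Lysis is complete when cells keep arriving but neither emerge nor collect inside. Work downward a volt at a time, recording the last successful setting, and repeat for other speeds because faster flow needs more voltage. Keep runs short, rejecting any nearing 50 °C.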